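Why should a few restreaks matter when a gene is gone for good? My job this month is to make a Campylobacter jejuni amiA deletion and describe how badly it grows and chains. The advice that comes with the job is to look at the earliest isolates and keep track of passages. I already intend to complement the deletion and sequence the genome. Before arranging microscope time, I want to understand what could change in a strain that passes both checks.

The cause is unsettled. The chaining itself makes sense, since amidases cut the septal peptidoglycan that holds daughter cells together. The recovery might reflect altered protein expression, or selection of variants that routine sequencing misses. Neither would require the gene to come back.

What happens is clearer. The fresh mutant grows very slowly, makes tacky colonies and forms chains ranging from short to very long. With plate passage it grows faster and regains normal texture, and by five passages the longest chains are gone. It stays non-motile and still makes short chains. This picture comes from bench observation and micrographs of one strain, without counts, and it is enough to determine my schedule.

My two checks don't protect the severity estimate. Complementation shows that the gene is responsible, but says nothing about how bad things were initially. Sequencing finds no suppressor even in the recovered cultures.

So I'll pick independent isolates and number every transfer from the selection plate. I'll freeze some of each immediately, which is the first thing to try for preserving early material, though whether the phenotype survives freezing is untested.

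Because the mutant doesn't grow in broth, I'll use Mueller-Hinton plates at 38°C in 6% oxygen and 12% carbon dioxide. Wild type goes alongside, as does the complemented strain as soon as it is ready. At 24 hours I'll record growth and texture, put cells on a 1% agar slab, and image them by differential interference contrast, including the clumps.

Then I'll passage five times, repeat everything at the same plate age, and compare trait by trait. That works under either explanation, although it can't reveal changes that precede my first isolate.

I'll book the microscope for the week the transformants are due, take severity from that session, and put the fifth-passage descendants in the neighboring panel.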